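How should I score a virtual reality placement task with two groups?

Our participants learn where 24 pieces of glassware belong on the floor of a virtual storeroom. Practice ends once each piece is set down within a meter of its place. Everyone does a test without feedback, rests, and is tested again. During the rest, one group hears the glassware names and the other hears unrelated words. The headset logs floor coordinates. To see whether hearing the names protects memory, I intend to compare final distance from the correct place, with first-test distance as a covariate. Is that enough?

You also need to measure how far each piece moved between tests. A one-meter allowance leaves people with their own approximate layout, which is presumably what the names bring back. A flask placed 60 centimeters north of its target and later 60 centimeters east has moved about 85 centimeters with no change in error. Your covariate cannot see that.

Drop likely first-test guesses, such as errors over two standard deviations above the person's mean, and check that the groups match on baseline error. From the first and final coordinates, compute drift = sqrt((x2 − x1)² + (y2 − y1)²), and prespecify it as primary.

With groups pooled, verify that most people's mean drift is smaller than their mean final error. If it is not, stay with error. Otherwise, compare participant means between groups, where lower drift after hearing names indicates stabilization. Check for wild guesses by fitting a Gaussian around each reference point in turn, mixed with a uniform density of 1/floor area.

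Report accuracy too, because a preserved layout can be mistaken. Any gain in sensitivity is still tentative, so compare the effects on both scores.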